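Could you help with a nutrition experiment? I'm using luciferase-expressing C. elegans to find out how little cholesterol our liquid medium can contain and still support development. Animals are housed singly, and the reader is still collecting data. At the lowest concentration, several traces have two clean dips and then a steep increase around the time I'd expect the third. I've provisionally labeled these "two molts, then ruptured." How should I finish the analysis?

Hold off on that label. An increase that replaces a dip can mark an attempted molt in which the pharyngeal cuticle stays stuck. Your label could blame the wrong tissue, omit a molt and count living worms as dead. The supporting microscopy comes from the fourth molt of a timing mutant, so your diet and stage need their own check.

1. End the run and recover the affected worms, recording each well. Take normal-trace worms from the same medium too. Don't grow replacements on low-cholesterol agar, since the defect may depend on being in liquid.
2. Inspect each head by differential interference contrast. Look for old cuticle held on through the mouth plug and for a partly pulled-out pharynx.
3. Inspect the vulval region and body wall for escaped tissue, which would support rupture.
4. Match the anatomy to the traces. Where cuticle is stuck, record two completed molts and a failed third attempt, without assigning a death time.

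Then compare completed and attempted molts across cholesterol concentrations, giving your culture conditions.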